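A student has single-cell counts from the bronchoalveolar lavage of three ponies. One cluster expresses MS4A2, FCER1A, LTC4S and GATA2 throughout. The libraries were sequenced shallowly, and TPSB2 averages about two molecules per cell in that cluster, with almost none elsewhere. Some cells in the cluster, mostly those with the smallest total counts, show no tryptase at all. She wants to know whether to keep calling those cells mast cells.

A count arises in two stages. Molecules are first sampled by capture and sequencing, and the reads are then credited to whatever symbol the annotation gives their locus.

The second stage is identical for every cell. If tryptase bears an unrelated name, as it appears to with RET in one horse annotation, the expected symbol is missing across the whole dataset. That calls for examining the proteins behind unexpected cluster markers. Here, however, TPSB2 has counts and they fall in the right cluster. A wrong name cannot remove them from only some cells, which leaves the first stage.

Suppose a cell yields N molecules and tryptase makes up a small fraction p of its transcripts. The expected count is m = Np, and the chance of seeing none is (1 − p)^N, or approximately exp(−m). At m = 2, about one cell in seven reads zero. At a quarter of that depth, about three in five do.

Zeros concentrated in shallow cells are therefore what ordinary dropout predicts. She should apply her normal quality filters, keep the mast cell label and plot TPSB2 as it stands.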